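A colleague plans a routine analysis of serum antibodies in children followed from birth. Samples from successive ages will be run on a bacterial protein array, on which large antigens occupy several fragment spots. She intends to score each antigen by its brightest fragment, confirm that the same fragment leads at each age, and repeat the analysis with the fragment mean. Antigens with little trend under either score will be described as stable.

Plot the individual fragments' normalised log signals against age before calling any antigen stable. Both of the proposed checks can pass while part of a protein is changing.

A fragment that is always bright will lead at every age and hold the maximum still. The mean then dilutes whatever happens in the rest: among k fragments, a rise of d confined to one appears as d/k. Agreement between the two scores is therefore weak reassurance.

Pneumococcal ZmpB shows the problem in heavily colonised infants, where persistent binding to one region dominates both scores although responses to the other fragments mature. It is an exception among pneumococcal antigens, and its reach in other bacteria is unsettled, so the plots should determine which antigens need different handling.

She can keep her score for fragments that travel together, and name the fragment when only one responds. For any antigen with a flat leader and changing companions, she should replace the label "stable" with separate results for the leading region and the rest.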